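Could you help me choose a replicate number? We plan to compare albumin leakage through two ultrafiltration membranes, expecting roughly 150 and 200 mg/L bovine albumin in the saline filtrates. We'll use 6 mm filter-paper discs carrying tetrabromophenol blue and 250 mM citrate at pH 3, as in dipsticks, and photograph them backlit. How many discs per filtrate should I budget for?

Before counting discs, notice that one of your settings was chosen for a different device. An optimum doesn't necessarily travel with a recipe into a new assay, and if the response becomes shallower, the same measurement noise turns into more uncertainty in concentration.

Your borrowed setting is pH 3. On filter paper with saline samples, it can give only a half to a third of the available slope. If disc-to-disc colour scatter stays the same, you would need about four to nine times as many discs for equal precision. With too few, you could miss the difference between your membranes.

Tetrabromophenol blue on paper generally does better near pH 4, even though its pKa argues for more acid to keep the blank yellow. That is an empirical finding with no settled explanation, and its size is approximate. Start with 5–10 mM dye and 100–250 mM citrate, dried separately. Don't add more buffer for safety, since an excess flattens the response.

In one session, calibrate in triplicate at pH 3, 4 and 5, reading the red channel at 15 minutes. Choose on slope, linear range and detection limit, then try a weaker buffer. Divide the chosen condition's colour scatter by its slope magnitude, and use that, together with variation between independent filtrations, to set your replicates for a 50 mg/L difference.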